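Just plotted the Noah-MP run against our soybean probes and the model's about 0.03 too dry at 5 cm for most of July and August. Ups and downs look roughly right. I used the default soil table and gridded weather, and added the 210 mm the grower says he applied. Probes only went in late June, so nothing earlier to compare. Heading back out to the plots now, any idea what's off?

My best bet is the default soil table. A steady offset with the right ups and downs usually means the modelled soil holds too little water. Still, 0.03 is decent for an uncalibrated run, and factory probe calibration alone can be off that much.

While you're out, take two or three cores of known volume at 5 cm near each probe, note the readings, and seal the cores for weighing and drying at 105 °C. If they come out about 0.03 below the probes, correct the probes. If they agree, check your texture against the model's class, then adjust MAXSMC to match porosity from bulk density and raise BEXP modestly if needed.

Water input is the other candidate, so ask for the grower's actual irrigation dates and hours today. If you spread the 210 mm evenly, the modelled topsoil can stay drier than with pulses, probably because more evaporates. That may not hold in your setup, so before tuning the soil, rerun with his schedule and compare mean moisture.

Plot model minus probe against time, too. A flat gap fits soil, calibration or evenly spread irrigation, while jumps at wetting events suggest missed rain or mistimed irrigation. In that case, use a local gauge and his dates. A gap that grows between wettings points to excess drying, so check the leaf area.

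Start the rerun at least a year early, since you can't verify spring moisture. If the offset survives, report it alongside unbiased RMSE and carry on.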